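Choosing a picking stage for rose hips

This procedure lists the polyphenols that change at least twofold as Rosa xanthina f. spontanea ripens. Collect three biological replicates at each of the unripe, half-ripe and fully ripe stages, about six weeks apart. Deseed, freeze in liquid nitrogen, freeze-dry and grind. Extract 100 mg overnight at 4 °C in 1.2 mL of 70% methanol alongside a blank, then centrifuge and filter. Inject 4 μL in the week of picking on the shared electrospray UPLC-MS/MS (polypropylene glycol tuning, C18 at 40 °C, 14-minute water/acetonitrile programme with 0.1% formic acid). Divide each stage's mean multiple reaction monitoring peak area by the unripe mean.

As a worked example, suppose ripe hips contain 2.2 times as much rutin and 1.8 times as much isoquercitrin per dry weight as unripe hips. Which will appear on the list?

Taken at face value, rutin at 2.2-fold passes the threshold and isoquercitrin at 1.8-fold does not. Suppose, however, that the list comes out wrong despite clean blanks, tight replicates and a satisfactory tune. The error would have to affect all three replicates of a stage together while differing between stages. Injection in the week of picking allows exactly that: unripe and ripe extracts are measured about twelve weeks apart, so each reported ratio is the true ratio multiplied by the change in instrument response between sessions.

None of the controls measures that change. The blank reveals contamination, and the replicates share one session's sensitivity. Polypropylene glycol tuning checks mass assignment, resolution and general performance, but does not calibrate the response to flavonol glycosides eluting in a fruit extract.

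Very little drift is needed. A 9 to 10% fall in response takes rutin below twofold, while a rise of just over 11% takes isoquercitrin above it. On a shared electrospray instrument, source fouling, cleaning and column ageing can readily shift raw areas by tens of percent over three months, as a rough estimate. At 70% of the original response, the ratios would read 1.54 and 1.26, listing neither compound. At 130%, they would read 2.86 and 2.34, listing both. These similar molecules would probably drift in the same direction.

Only rutin belongs on the list, but the procedure cannot be relied on to give that result: both or neither could easily appear, depending on unmeasured drift. The remedy is to store the freeze-dried powders sealed at −80 °C, then extract all nine together and inject them in one randomised sequence with interspersed pooled quality controls. If results are needed at each picking, every session needs calibration with authentic standards and an internal standard, or a fresh extract of the stored unripe powder as its reference.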